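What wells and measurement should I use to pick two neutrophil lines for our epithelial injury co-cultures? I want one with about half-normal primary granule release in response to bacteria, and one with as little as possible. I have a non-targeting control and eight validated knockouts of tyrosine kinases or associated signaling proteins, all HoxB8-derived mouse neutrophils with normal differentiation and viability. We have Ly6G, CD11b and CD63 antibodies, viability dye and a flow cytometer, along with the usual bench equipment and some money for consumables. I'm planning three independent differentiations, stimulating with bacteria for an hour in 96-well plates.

The co-cultures will be exposed to whatever granule contents leave the neutrophil, whereas the available antibodies report granule membrane reaching its surface. CD63 staining on live Ly6G-positive cells could give low backgrounds, strong stimulation and the same ranking three times, yet still select the wrong pair.

Poor differentiation and baseline death are unlikely causes, since both are normal. The larger risk comes from the knockouts themselves. Tyrosine kinase pathways govern endocytosis, adhesion and phagocytosis, so a knockout could change how quickly CD63 is retrieved, which activated cells are recovered from the plate, or how much cargo escapes from unsealed phagosomes. Half-normal CD63 therefore need not mean half-normal release, which matters most for the intermediate line. CD11b cannot resolve this because it is mobilized from other compartments.

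Measuring cargo in the supernatant avoids that ambiguity, and myeloperoxidase is an abundant primary granule protein. An activity assay is cheaper, but bacterial catalase can interfere, so a mouse myeloperoxidase ELISA is a better use of the consumables money.

For each differentiation, give all nine lines duplicate unstimulated, bacteria-stimulated and detergent-lysed wells at equal cell numbers. Those 54 wells, plus medium and bacteria-only blanks and standards, fit one ELISA plate. Match the medium, bacterial dose and opsonization to the planned co-culture. After the hour, chill, spin and collect the supernatants. Subtract unstimulated from stimulated release and express the difference relative to that day's non-targeting control. The lysates show whether a low value reflects reduced secretion or smaller stores.

One risk remains, because normal resting viability does not exclude lysis by bacteria, which would mimic secretion. Measure LDH in the same supernatants, and if the fraction released approaches that of myeloperoxidase, repeat at a lower bacterial dose before ranking.

Choose on secreted myeloperoxidase, leaving out flow cytometry. Among lines with roughly normal stores, take the one most consistently near 50% of control and the one consistently lowest across the three differentiations.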